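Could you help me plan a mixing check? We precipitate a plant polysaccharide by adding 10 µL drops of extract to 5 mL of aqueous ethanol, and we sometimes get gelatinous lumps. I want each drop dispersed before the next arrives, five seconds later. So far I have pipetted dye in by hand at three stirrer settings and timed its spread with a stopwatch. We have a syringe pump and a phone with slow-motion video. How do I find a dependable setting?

Your comparison needs a second variable, which is how far the drop falls. In a few millilitres, releasing it a few centimetres up can cut mixing time by a factor of five to eight. Twice the stirrer speed buys a factor of about three to five, so a wandering hand can obscure the whole speed effect. Height may do nothing when circulation is feeble, which is why you must vary both together.

1. Clamp the pump outlet. Set it 0, 2 and 3.5 cm above the liquid surface, and run each position at 200, 400 and 800 rpm. Keep the vessel, bar, fill and drop volume unchanged.
2. Stand the vessel in a flat-sided water bath and light it from behind to limit reflections.
3. Add methyl red and thymol blue to your aqueous ethanol and acidify it. Prepare base so that one drop is equivalent to the acid present.
4. Record that drop's addition at 240 frames per second until the colour has settled. Make at least four recordings per combination, with fresh solution each time.
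5. Select a fixed region of liquid and compute the standard deviation of normalised green intensity in every frame. Average the last ten frames for the fully mixed value. Mixing time runs from drop entry until the signal has completed 95% of its approach to that value.
6. Tabulate means and scatter. Look for combinations whose repeats all finish comfortably inside five seconds, and leave closely overlapping ones unranked.
7. Try those with real extract, checking lumps, particle size, size spread and recovery. The quickest setting may not give the best precipitate.

Treat the factors above as a guide, because they rest on one vessel shape and a stand-in liquid. A viscous extract fed continuously may behave differently, so confirm dispersal at your real drip rate.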